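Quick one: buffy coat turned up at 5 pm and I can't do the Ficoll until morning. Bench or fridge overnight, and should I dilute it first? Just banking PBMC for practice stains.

Leave it on the bench, undiluted and sealed in its bag, at about 18–22°C and away from sunlight or radiators. Gentle rocking is fine but optional. Chilling encourages clumping and worsens the separation, and an overnight wait is no problem for practice stains.

In the morning, dilute it with one to two volumes of room-temperature PBS containing 2 mM EDTA. Layer 30–35 ml over 15 ml of Ficoll and spin at 400 g for 30–35 minutes at 20°C with the brake off. Collect the interface, wash once at 300 g for ten minutes, then once or twice at 200 g to remove platelets. If it has already gone into the fridge, just let it reach room temperature before layering.

Expect a somewhat lower yield and more granulocytes and red cells than from a fresh pack. A very red pellet can have three to five minutes in ACK lysis buffer. Include a viability dye when you stain, and don't be surprised if CD62L or some chemokine receptors look low.

Freeze at 10–20 million cells per ml in 90% FBS and 10% DMSO, using a controlled-rate container at −80°C, then transfer to liquid nitrogen within a few days. You'll probably get several hundred million cells, so label 30 to 50 vials before adding the DMSO.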